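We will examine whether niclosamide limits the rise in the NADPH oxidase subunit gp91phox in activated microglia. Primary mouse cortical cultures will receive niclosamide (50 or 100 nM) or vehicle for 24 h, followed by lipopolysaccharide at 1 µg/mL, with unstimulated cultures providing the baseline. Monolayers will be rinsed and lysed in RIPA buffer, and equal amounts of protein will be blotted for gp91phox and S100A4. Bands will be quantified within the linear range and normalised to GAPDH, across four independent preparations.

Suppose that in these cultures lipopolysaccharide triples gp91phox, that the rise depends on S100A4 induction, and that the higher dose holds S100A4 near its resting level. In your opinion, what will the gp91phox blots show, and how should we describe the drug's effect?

If I imagine clean blots leading me to a wrong conclusion, my first suspect is toxicity, since niclosamide uncouples mitochondria and equal loading would conceal a thinner monolayer. But detached cells are rinsed away, and loading equal protein means that fewer cells would not in itself lower gp91phox. To mimic suppression of a threefold rise, the drug would have to remove most of the responding microglia selectively or leave the survivors unable to induce proteins. That is much more plausible at micromolar concentrations than at 100 nM. Cell counts and protein yield per well would help confirm this, but I don't expect toxicity to dominate.

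I also wonder about GAPDH, because activation and uncoupling both favour glycolysis. To erase the induction artificially, however, GAPDH would need to rise roughly threefold with drug over lipopolysaccharide alone. That is unlikely for such an abundant protein, and would be obvious in equally loaded lanes.

Given that the rise requires S100A4 induction and the higher dose prevents it, I expect gp91phox at about three times baseline with lipopolysaccharide plus vehicle, and near baseline with 100 nM niclosamide. The 50 nM result may be intermediate, although the suppositions don't fix it. I would say that niclosamide pretreatment largely prevents the lipopolysaccharide-induced increase in gp91phox protein, consistent with its suppression of S100A4. That describes subunit abundance, and any claim about oxidase activity would need a superoxide measurement.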